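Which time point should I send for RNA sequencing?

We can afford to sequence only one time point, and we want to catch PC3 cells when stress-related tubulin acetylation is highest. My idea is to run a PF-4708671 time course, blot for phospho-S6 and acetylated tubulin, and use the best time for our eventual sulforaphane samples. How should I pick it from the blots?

People usually accept falling phospho-S6 as evidence of equivalent treatments, but it can accompany opposite responses. In unstressed PC3 cells, your inhibitor drives acetylation down and S6K1 phospho-Thr389 up, so expect a decline where you want a peak. Sulforaphane in mouse fibroblasts sends both the other way, while also reducing phospho-S6. Don't presume that the drug copies stress or preserves S6K1's non-catalytic functions. Any swap needs both treatments blotted together, with their own controls, for phospho-S6 and acetylated and total tubulin. Try a sulforaphane time course first, and choose your harvest from that.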